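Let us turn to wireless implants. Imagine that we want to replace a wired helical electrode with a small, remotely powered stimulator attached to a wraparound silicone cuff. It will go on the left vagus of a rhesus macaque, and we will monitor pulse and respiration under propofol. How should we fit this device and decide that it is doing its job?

The responses you record arise from whichever nerves the cuff surrounds, however it is powered. The left rhesus sympathetic trunk usually neighbours the vagus and sometimes joins it, so simply wrapping the bundle can capture both. Sparse evidence suggests this can accelerate the heart. Separate the trunk first, opening the common sheath only for merged nerves. With helical cuffs under propofol, 30-second trains slow breathing from about 1 mA and scarcely alter pulse. For this design, increase current gradually to find the threshold. If the heart accelerates, inspect for sympathetic tissue, refit the cuff and stimulate again.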